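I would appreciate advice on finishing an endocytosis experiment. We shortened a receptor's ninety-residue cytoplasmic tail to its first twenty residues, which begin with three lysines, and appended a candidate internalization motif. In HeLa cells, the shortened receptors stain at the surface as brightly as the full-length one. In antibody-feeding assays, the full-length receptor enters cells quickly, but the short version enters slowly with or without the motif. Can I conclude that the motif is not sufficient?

An antibody-feeding signal arises when a receptor leaves the endoplasmic reticulum, binds antibody at the surface, and is taken inside. A truncation can interrupt the first step if it strips away the basic residues bordering the transmembrane helix, making a good motif seem useless. Your receptor retains its three lysines and arrives at the surface normally, so the ordinary interpretation applies.

Finish with the usual measurements.

1. Label cells expressing each construct on ice, wash them, and warm them for several short intervals. Keep an unwarmed sample.
2. Remove surface antibody with an acid wash, using the unwarmed sample to measure what resists stripping.
3. Subtract that residual signal, then divide internal signal by the initial surface signal from unstripped cells.
4. Estimate the early slope in each independent experiment, and report the difference between the two short receptors with a confidence interval.

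If that interval excludes a meaningful increase, state that the motif is not sufficient for rapid uptake at this position. Whether it is necessary is a separate question, which you can answer by mutating it in the full-length receptor.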